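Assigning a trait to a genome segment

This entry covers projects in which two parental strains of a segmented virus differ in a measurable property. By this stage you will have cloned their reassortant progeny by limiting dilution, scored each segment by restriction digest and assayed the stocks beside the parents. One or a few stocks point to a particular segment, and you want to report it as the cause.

Do not report from the digest table alone. A dilution well can have several founders, and digests can miss a second segment version abundant enough to show in ordinary sequencing. Steps 1 and 4 matter most.

1. Sequence all segments of the assayed passage and the parental stocks actually used. Examine raw traces or reads wherever the parents differ, because a consensus hides minorities. Both alleles at several positions indicate a mixture. One clean segment does not clear the others, since the second population may itself be a reassortant.

2. Genotype known blends of the parents to find the detection limit for each segment. A negative result means little without this. Sanger sequencing usually needs a minority of around 15–25%.

3. Calculate the hidden proportion that would explain the trait. For additive readouts, f = (observed − low)/(high − low), where low and high are the parental values on a linear scale. Enter the observation's lower confidence bound. Reject mixture only if f clearly exceeds your detection limit and none was detected. A 20% subpopulation reads only about 0.7 log10 below the high parent, and much rarer ones can dominate assays that saturate or allow regrowth.

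4. Repeat plaque purification, then genotype and assay several subclones. This separates cohabiting populations, so differences among subclones suggest that the stock was mixed.

5. Record all changes from the parental sequences, and test independent crosses and the reciprocal genotype. Subclones inherit their founder's mutations, so their agreement is insufficient. Check the parental reads too, as even independent isolates can inherit the same existing variant.

6. Accept the assignment once the trait consistently accompanies the segment in verified clones. Before then, call the segment implicated and state that mixture and other mutations remain possible.

These steps are reasoned precautions. Evidence on how often mixtures occur or alter a phenotype is thin, and steps 1 and 4 will show what applies to your stocks. The need is smaller for clones already verified by sequence or associations seen across many independent reassortants.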